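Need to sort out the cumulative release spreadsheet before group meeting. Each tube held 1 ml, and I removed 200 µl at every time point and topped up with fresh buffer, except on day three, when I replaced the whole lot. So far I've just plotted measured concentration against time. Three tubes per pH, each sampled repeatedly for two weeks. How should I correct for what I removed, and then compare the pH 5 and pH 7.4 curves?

Convert each concentration to mass, then add back everything removed earlier. Cumulative release is the current concentration times 1 ml, plus the sum of each earlier concentration times the volume removed at that point.

For each tube, with time in column A and data starting in row 2:

- Put concentration in µg/ml in B.
- Put volume removed in C, using 0.2 throughout and 1.0 on day three.
- Calculate mass removed in D as `=B2*C2`.
- Calculate cumulative mass in E as `=B2*1+SUM(D$1:D1)`, keeping a text header in D1, and fill down.
- Divide E by that tube's loaded mass and multiply by 100.

Plot mean percentage released with SD, showing the individual tubes faintly. Clear dips or totals above 100% suggest degradation or a calculation or assay problem. Use standards at each pH, since signal can depend on it.

You have three replicates per pH, because repeated samples aren't independent. For group meeting, choose one summary per tube, such as day 14 release, and report the difference with its 95% confidence interval and Welch's t-test. To compare shapes, use repeated measures ANOVA with the Greenhouse-Geisser correction and look at the pH by time interaction.

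Mark day three on the plot. If release speeds up afterwards, accumulated drug was probably limiting it.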